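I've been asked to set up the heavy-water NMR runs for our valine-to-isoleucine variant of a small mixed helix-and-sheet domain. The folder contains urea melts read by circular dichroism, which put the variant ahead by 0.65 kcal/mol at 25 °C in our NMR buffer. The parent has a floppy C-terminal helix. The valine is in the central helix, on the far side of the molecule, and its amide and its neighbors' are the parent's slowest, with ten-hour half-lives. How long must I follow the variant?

Normally I'd multiply the half-life by exp(ΔΔG/RT). The weakness is that ellipticity includes helices that come apart on their own, so firming up one of those can inflate the apparent global gain while the core hardly benefits. Had we altered the floppy terminal helix, I'd be preparing for almost no slowing.

But this valine is well away from that helix, and it belongs to the very stretch that exchanges last. The change acts on the core, and I have no reason to mark the titration down. I'll use the normal calculation.

That gives exp(0.65/0.592), or about three, so I expect a half-life around 30 hours. I'll cover roughly 2.5 to 30 hours for the parent and 7.5 to 90 hours for the variant, with a starting spectrum for each and conditions held equal. Then I'll fit the decays and divide intrinsic by observed rates to get protection factors. Assuming EX2 holds, RT ln(PF_variant/PF_parent) for the slowest amides gives my global number. I'll request four days for the variant.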